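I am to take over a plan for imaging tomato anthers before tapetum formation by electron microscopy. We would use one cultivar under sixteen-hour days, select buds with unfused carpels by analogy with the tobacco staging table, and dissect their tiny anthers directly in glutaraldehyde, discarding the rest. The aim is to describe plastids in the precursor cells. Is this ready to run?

Poor fixative penetration is the obvious worry, but anthers this small, exposed directly to the solution, should present little difficulty.

I am less comfortable that one part of the bud is serving as a clock for another. If the first part looks much the same for days, the second can cross an important boundary with no outward sign. Our carpels might remain open well after tapetal differentiation starts. I would then describe young tapetal plastids as precursor plastids, and place their changes too early. With the pistils thrown away, I could not even re-sort the samples by length.

That overlap is real in Xanthi tobacco, where the inner tapetum precedes carpel fusion by about two days under short days. I don't know that tomato does the same, and I certainly can't borrow the interval.

So the plan needs a pilot first. I'll section whole buds over a range of sizes from our own chamber, and give each one four entries: pistil length, carpel fusion, inner tapetum and outer tapetum. Tips will count as fused only if their epidermises are no longer distinct. If open carpels turn up on both sides of tapetum appearance, I'll replace that rule with a pistil length range that precedes it, and keep each pistil with its anthers.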